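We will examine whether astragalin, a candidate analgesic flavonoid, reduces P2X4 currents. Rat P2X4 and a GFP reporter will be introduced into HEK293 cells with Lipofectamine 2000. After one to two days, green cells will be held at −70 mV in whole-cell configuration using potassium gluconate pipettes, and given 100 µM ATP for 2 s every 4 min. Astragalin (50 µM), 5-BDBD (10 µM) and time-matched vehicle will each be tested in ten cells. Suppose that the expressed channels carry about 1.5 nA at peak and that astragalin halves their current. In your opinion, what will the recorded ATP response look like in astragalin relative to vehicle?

Whole-cell recording sums all membrane currents, so the ATP response includes anything the host contributes. HEK293 cells have native P2Y receptors that release calcium, but little or no functional P2X current. Any secondary calcium-activated current should be small, roughly tens of picoamps at most, because −70 mV is fairly close to the potassium and chloride reversal potentials with gluconate pipettes. Against 1.5 nA, that cannot mimic or conceal a halving. P2X4 runs down with repeated ATP, which the time-matched vehicle accounts for.

In astragalin, ATP should therefore evoke a rapid inward current with about half the vehicle peak, roughly 0.75 nA against 1.5 nA before rundown.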